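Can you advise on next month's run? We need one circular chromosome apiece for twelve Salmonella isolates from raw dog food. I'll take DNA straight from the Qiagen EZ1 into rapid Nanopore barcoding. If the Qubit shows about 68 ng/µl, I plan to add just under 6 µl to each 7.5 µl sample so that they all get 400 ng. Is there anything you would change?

Yes, use less extract. Above 2 µl, EZ1 eluate inhibits the rapid library reaction. We have that from practical experience rather than a documented comparison, and I would plan around it. You don't need 400 ng, since about 125 ng of unpurified DNA can close a Salmonella chromosome.

Only an extract supplying well under 125 ng in 2 µl needs bead cleanup into water. Yours would supply 136 ng, so pipette 2 µl into 5.5 µl of water for each isolate and go straight to barcoding.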